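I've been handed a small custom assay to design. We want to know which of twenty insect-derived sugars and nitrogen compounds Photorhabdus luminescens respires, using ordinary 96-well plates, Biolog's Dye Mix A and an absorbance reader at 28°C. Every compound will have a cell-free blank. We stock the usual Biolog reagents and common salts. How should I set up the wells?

Direct reduction of the dye by a compound is the standard worry, and the blanks cover it.

They can't tell me whether the cells function in whatever liquid I choose. Borrowing a kit's background also borrows its assumptions about the organism, and a poor fit lowers every response, so good substrates get discarded.

The convenient choice would be IF-0a, which reportedly inhibits Photorhabdus growth and respiration in Biolog's own assay. The cause is unknown, but I suspect that changing plates won't help. Ordinary M9 is doubtful too, since tested strains couldn't use inorganic nitrogen.

I'll start with ammonium-free M9 at pH 6.8 and 1× dye. Sugar wells will get 0.05% Casamino Acids, while nitrogen wells will get 20 mM mannose instead. Because my format is new, I'll first titrate Casamino Acids with and without mannose, and take the lowest level that gives strong colour with the sugar and little without it.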